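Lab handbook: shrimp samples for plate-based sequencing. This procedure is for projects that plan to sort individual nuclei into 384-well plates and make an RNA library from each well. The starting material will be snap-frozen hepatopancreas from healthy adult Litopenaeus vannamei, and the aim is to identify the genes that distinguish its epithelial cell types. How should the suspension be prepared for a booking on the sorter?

1. Put 10–50 mg of frozen tissue into 1 mL of ice-cold, detergent-free buffer. Sorting needs whole nuclei, and bench experience is that Tween-20 preparations of this tissue are unusable, although detergent may not be the cause.
2. Mince for one minute and pipette for one more, which releases nuclei mechanically.
3. Strain at 40 µm and 20 µm to remove clumps, then wash cold with RNase inhibitor to protect the RNA.
4. Sequence one pilot plate before committing precious samples, and keep spare tissue, because intact-looking nuclei can still give failed libraries.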